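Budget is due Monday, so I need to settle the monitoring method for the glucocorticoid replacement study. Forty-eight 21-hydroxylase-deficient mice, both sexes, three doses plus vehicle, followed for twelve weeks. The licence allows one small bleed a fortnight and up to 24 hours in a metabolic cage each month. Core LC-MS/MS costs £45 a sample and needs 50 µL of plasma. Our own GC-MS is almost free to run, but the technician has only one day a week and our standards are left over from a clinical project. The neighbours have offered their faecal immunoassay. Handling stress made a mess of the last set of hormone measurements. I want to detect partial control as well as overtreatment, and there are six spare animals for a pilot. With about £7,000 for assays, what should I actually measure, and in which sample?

I'd measure plasma progesterone by core LC-MS/MS at baseline, week 4 and week 12, and judge overtreatment from growth and tissue effects. Those 144 samples cost £6,480, and six pilot samples bring it to £6,750, leaving £250 for repeats. Ask whether corticosterone and your replacement drug can be included in the same injection and price. Progesterone is what accumulates in these mice, as their adrenals lack the CYP17 needed for 17-hydroxyprogesterone.

Partial control should appear as progesterone between vehicle and wildtype levels, supported by intermediate adrenal weight. Suppressed progesterone cannot separate good control from excess, so weigh weekly and record thymus weight, spleen weight and body length at the end. Poor growth with a small thymus points to overtreatment. Matched wildtype tissues from routine colony culls would give you an inexpensive reference.

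Handling can raise progesterone too. Habituate the mice to tunnel handling for two weeks, bleed within three minutes of touching the cage, and fix both the time of day and the interval after dosing. Balance bleed order across groups, include sex in the analysis, and record oestrous stage after bleeding because the ovaries also contribute.

Before Monday, confirm that your licensed bleed covers the 100 to 120 µL of blood needed for 50 µL of plasma. If not, ask the core to validate a smaller volume, or rely on terminal plasma. Use the spares as three treated and three vehicle animals to check that you can collect enough quickly and see a clear fall in progesterone.

Urine GC-MS could allow more frequent monitoring, but one technician day a week is too little to develop and run it, and clinical standards will miss many of the heavily hydroxylated mouse metabolites. Skip the stressful metabolic cages and freeze spontaneous voids monthly as a fallback. If you need them, run full scans for tetrahydroprogesterone with three extra hydroxyls, which marks the deficiency in both sexes, whereas tetrahydrocorticosterone can be undetectable even in wildtype males. The marker isn't validated for monitoring treatment, so first check that it tracks plasma progesterone in your mice.

The faecal assay presumably targets corticosterone metabolites, so it would miss precursor excess and might detect your treatment. I'd only reconsider it if it is validated for mouse progesterone metabolites.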